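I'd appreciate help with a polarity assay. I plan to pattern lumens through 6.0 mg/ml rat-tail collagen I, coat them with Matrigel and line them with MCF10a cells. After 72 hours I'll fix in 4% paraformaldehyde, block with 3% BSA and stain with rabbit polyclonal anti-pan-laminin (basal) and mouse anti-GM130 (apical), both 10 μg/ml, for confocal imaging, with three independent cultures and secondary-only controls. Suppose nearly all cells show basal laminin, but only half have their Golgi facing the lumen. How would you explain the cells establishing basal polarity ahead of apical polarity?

Suppose the conclusion that basal polarity comes first proved wrong, despite three consistent cultures and clean secondary-only controls. Those controls cannot reveal a primary antibody correctly binding laminin that the cells never made. Matrigel is roughly 60% mouse laminin-111, and pan-laminin polyclonals are commonly raised against laminin from the same mouse tumour. The coating lies between the collagen and the cells, exactly where a deposited basement membrane would be, and confocal imaging cannot separate the two.

To mislead, the coating needs only to give a visible line beneath each cell. With so much antigen present, that is the expected outcome, even beneath completely unpolarized cells. MCF10a cells may well deposit their own laminin within 72 hours, but this stain cannot identify their contribution.

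GM130 does report something inside the cells, although its interpretation depends on scoring. If the Golgi is simply classed as lying on the luminal or opposite side of the nucleus, random orientation gives about 50%. With a narrower luminal sector, the same figure could indicate partial polarization.

The result therefore would not show that basal polarity precedes apical polarity. The likeliest reading is stained Matrigel beneath a layer with incomplete or random Golgi orientation. A coated, cell-free lumen, stained and imaged identically, should show the same laminin outline. Basal polarity is better assessed through integrin α6 or β4 localization, or with an antibody to human laminin-332 shown to be negative on that cell-free coating. Establishing an order would then require following that marker and GM130 over several time points.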